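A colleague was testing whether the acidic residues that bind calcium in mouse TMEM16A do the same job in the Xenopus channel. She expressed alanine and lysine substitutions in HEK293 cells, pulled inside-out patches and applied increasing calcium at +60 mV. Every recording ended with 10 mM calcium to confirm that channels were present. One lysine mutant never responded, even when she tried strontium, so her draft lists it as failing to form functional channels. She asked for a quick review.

The recordings do not yet support that label, because the control depends on the site she mutated. A charge reversal can push calcium activation beyond 10 mM while leaving the channel able to open. Strontium is also a hard, oxygen-preferring ion, so it tends to fail along with calcium.

She needs the activator that her mutations disturb least, and potency on wildtype will not identify it. On mouse TMEM16A, cadmium has an EC50 near 1 mM, about 1,000 times that of calcium. Yet millimolar cadmium opens mutants that stay shut in 10 mM calcium or strontium, and it requires no introduced cysteine.

I would repeat the work as follows.

1. Screen chemically different ions, including cadmium, on the frog channel. The evidence comes from mouse single mutants, and cadmium blocks some channels.
2. Make 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2, without EGTA or other chelators.
3. Apply 10 µM to 10 mM cadmium to wildtype and the worst mutants at +60 mV. Expect to need the millimolar end, since 100 µM barely activates mouse wildtype.
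4. Fit I = Imax/[1 + (EC50/c)^h], where c is concentration and h is the Hill coefficient. Report the EC50 as a lower bound if there is no plateau.
5. If cadmium works, finish every calcium series with it at 10 mM. Confirm that the current washes out and that untransfected patches lack it.

If the lysine mutant responds, she can write that it reaches the membrane and opens but has impaired calcium activation. That current may be submaximal, and it does not show that the site is intact. If neither ion works, she should call the result inconclusive, especially where rundown is possible.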